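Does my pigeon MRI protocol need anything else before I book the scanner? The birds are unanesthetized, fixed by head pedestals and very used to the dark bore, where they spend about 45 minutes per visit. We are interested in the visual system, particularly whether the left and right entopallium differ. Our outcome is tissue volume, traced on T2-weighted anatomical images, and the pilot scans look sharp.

Keep the protocol as it is, and leave the birds on their normal water supply. Habituated pigeons do nod off in the dark, and that matters when you measure responses to lights they need to see. In those experiments, you would withhold water overnight, with approval, and pair each light with a sip to hold their attention. Your outcome is anatomical volume, which does not depend on whether the bird is watching anything. Acquire the scans, check them for motion, trace both sides by the same criteria while blind to hemisphere, and compare within birds.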